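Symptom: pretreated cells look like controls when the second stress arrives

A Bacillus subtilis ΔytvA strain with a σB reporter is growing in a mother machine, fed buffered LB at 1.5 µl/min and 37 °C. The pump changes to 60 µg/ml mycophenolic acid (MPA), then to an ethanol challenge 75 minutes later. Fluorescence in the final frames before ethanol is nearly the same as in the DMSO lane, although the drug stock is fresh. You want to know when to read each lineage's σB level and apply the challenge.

Likely cause: The interval is several hours too short. MPA acts indirectly, through guanine nucleotide depletion, and the reporter needs approximately 190 minutes to complete half its rise. The familiar quick, transient response belongs to CCCP, which at 40 µM is halfway up within about 20 minutes. Because the MPA signal is sustained, waiting longer costs little fluorescence. Lengthen the wait before changing the dose.

Remedy:

1. Determine the line delay using dye. At your flow rate it may be about 50 minutes.
2. Start only when growth is uniformly exponential, 10–12 hours after loading a stationary culture.
3. Leave out ethanol for one run, and collect images ten minutes apart over ten or more hours of MPA.
4. Plot (mean fluorescence − baseline)/(maximum − baseline), and mark the time after which it remains above about 0.9.
5. Set ethanol arrival far enough past that mark to fit the scoring frames. If you must skip the pilot, use the extrapolated estimate of 6–8 hours and favor the later end. Three hours gives only about half the signal.
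6. Subtract the delay from both arrival times. With a 50-minute delay, MPA at 0 and ethanol at +460 require switches at −50 and +410 minutes.
7. For each lineage, average the six frames from +400 to +450 and deduct its pre-MPA fluorescence.

Checks: The population trace should be horizontal across those frames. If it slopes upward, postpone ethanol. Keep the DMSO lane, add ΔrsbP cells, and measure elongation, since hours of MPA may influence survival by other routes. Compare averages with and without dying or overcrowded lineages, selected solely on their appearance before ethanol.

Limits: This timing rests on one mother machine setup, although bulk cultures are also slow. Pulses have been reported on agarose pads, so repeat step 3 whenever the platform or concentration changes.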